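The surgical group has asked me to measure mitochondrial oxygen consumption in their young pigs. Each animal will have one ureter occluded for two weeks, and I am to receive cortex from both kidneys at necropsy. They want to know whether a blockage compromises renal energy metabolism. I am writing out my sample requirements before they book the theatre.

I need cortex from sham-operated pigs as well. In mice, two weeks of obstruction can substantially impair mitochondria in the opposite kidney. That narrow evidence cannot tell me what pigs do, but it means matching kidneys might both be affected, with their shared loss vanishing on subtraction.

I will request time-matched shams and assay all three tissues together at equal protein concentration. Occluded minus sham will answer the surgeons' question, opposite minus sham will test the other kidney, and the paired difference will describe asymmetry. Each estimate gets a confidence interval.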